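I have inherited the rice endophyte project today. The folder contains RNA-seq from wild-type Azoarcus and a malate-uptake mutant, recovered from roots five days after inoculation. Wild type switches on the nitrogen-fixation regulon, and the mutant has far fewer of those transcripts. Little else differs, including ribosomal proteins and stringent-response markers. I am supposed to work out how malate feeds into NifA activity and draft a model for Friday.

A quick arrow from malate to NifA would claim specificity when these cells might be unable to turn on any gene. I am tempted to trust the ribosomal and stringent-response profiles, but they describe the composition of the RNA pool and leave its production rate unknown.

I need a fresh demand for protein inside the root. Constitutive fluorescence could be days old, so I will build an anhydrotetracycline-inducible reporter into both strains and confirm it in flasks. Separate seedlings will get brief inducer or vehicle pulses just after entry and on day five. Without the early pulse, I could mistake poor penetration for inactivity.

For each plant, I will score the fraction of independently stained bacteria brighter than the vehicle cutoff, alongside same-day wild type. Matching roots get plated to check survival.

Losing the response while staying viable would mean quiescence. Keeping it would make NifA or root microenvironments worth pursuing. Dark wild type would mean fixing the assay.

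I know this problem only from one bacterium in macrophages, so Friday's draft will claim just reduced nif expression.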